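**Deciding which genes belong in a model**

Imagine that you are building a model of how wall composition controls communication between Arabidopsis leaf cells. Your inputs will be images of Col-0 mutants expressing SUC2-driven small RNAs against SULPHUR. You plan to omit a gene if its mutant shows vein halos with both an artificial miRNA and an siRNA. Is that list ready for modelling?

**Problem.** The rule can omit genes that belong in the model. The pectin mutants *pmr5* and *pmr6* lose roughly half to two-thirds of dye movement through the leaf, while their halos weaken without disappearing. Halos persist with SUC2-driven siRNA too, so agreement between your reporters offers little reassurance.

**Check.** How far this extends to other wall mutants remains open. For a mutant you meant to omit, score the chlorotic fraction blind in about ten plants and ten of its parent, and measure carboxyfluorescein passage from the upper to the lower surface of matched leaves. Reduced passage despite clear halos exposes a transport defect.

**Remedy.** Rebuild the list with the artificial miRNA expressed in the epidermis from ATML1. Flag partial blade regreening, measured as a fall in chlorotic area per rosette area. If a flagged line has less miRNA, compare its mesophyll/epidermis ratio with the parent's before removing it, as a decrease argues for a movement defect. Verify normal AGO1 loading, and base the model on this revised list.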